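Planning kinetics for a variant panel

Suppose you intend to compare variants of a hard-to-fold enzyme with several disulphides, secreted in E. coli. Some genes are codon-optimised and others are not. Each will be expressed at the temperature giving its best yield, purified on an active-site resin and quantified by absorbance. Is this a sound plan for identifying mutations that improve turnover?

It is usual to optimise each construct and rely on purification to even out quality, but this can make a production difference look like a mutational effect. Enterokinase light chain can vary severalfold in apparent kcat with codons or expression temperature, even after affinity purification. How reproducibly it does so is not established, so check your own enzyme.

1. Purify the parent at least twice per condition and assay the preparations together. This shows whether conditions differ more than batches before you rebuild any genes.
2. Default to one coding background, temperature, host, induction and purification, so that production is not confounded with mutation.
3. Prepare important variants independently more than once, because repeated wells miss batch variation.
4. Compare kcat/Km as well, because kcat and Km often move together.
5. Divide Vmax by titrated active sites where possible. This corrects for inactive protein, though not for Km shifts or poor fits.
6. Repeat key pairs under a second condition, because even matched ratios can reverse.

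Call a mutation an improvement only when its advantage exceeds preparation scatter under both conditions.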